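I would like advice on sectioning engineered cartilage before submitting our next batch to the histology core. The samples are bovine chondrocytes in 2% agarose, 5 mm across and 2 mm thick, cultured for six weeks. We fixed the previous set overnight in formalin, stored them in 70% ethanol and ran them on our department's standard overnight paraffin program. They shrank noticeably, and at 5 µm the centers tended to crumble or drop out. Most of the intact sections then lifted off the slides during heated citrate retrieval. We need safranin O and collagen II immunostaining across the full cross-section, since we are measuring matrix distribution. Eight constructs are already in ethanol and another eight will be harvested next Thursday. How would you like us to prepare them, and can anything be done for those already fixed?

I would stay with paraffin, but use a longer program and replace heated retrieval with enzymes. Crumbling centers most likely reflect incomplete dehydration and infiltration, and agarose adheres poorly in hot citrate.

On Thursday, measure the constructs, bisect them across the diameter and fix for 24 hours in neutral buffered formalin. Take them through 30%, 50% and 70% ethanol, an hour each. Ask the core for 80%, two 95% and three 100% ethanols, then three changes each of xylene and wax, about an hour apiece, with vacuum and wax no hotter than 60°C. Embed cut face down.

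Cut at 7 µm onto charged slides and dry overnight at 37°C, then bake for an hour at 60°C. For collagen II, start with 0.1% pepsin in 0.01 M HCl for 15 minutes, then 2 mg/mL hyaluronidase for 30 minutes, both at 37°C. Include native cartilage as a control, and use undigested sections for safranin O.

The eight in ethanol should be usable. Bisect them and trial one on this schedule before Thursday. If it still crumbles, rehydrate the others, infiltrate with 30% sucrose and then OCT, and cryosection at 10 µm. This also shrinks them less, so compare matrix distribution only between samples processed alike.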